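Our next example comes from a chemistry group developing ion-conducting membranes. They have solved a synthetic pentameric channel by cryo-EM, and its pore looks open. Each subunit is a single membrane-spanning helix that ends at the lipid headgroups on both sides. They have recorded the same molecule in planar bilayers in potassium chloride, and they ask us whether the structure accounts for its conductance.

Can we hold the backbone at the deposited coordinates? Recall when that causes trouble. In a pentameric receptor, ions may reach the pore through side windows in a large extracellular domain. If those windows are too narrow in the model, restraints keep them narrow, and you get weak inward current and false rectification. Such a protein needs about a microsecond of free relaxation before you restrain it.

Now look at where these helices end. There is no extracellular domain, and both mouths face bulk solution. With no entrance windows to widen, we have no reason to spend microseconds on them, and we can proceed in the ordinary way.

Equilibrate the lipids and water, restrain the backbone to the deposited structure, and confirm that the pore is hydrated. Apply several positive and negative voltages using E = V/Lz, where Lz is the box height. Run replicates long enough to collect plenty of crossings. Divide net charge transferred by time to get current, then compare the current-voltage slopes with the recordings.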